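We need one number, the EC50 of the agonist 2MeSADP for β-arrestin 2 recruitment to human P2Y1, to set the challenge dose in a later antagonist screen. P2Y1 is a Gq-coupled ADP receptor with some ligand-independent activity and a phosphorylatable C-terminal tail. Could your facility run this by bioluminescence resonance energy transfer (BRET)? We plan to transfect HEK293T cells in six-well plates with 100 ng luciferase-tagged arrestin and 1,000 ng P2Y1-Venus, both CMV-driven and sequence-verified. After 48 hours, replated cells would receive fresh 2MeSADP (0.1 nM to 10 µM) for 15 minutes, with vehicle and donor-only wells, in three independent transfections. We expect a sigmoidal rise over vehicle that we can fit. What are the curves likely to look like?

The range of 0.1 nM to 10 µM should bracket a potent agonist like 2MeSADP, and making it fresh limits breakdown. Fifteen minutes is reasonable for arrestin recruitment, and donor-only wells handle luciferase bleed-through.

The tenfold excess of acceptor DNA is the usual way to get a large BRET window. It works when the receptor is quiet until agonist arrives, leaving arrestin free in the cytosol. Is that true here? P2Y1 has ligand-independent activity and a phosphorylatable tail, and 1,000 ng under CMV should give a lot of receptor. HEK293T cells also release ATP and ADP, especially when handled, which adds stimulation. With arrestin deliberately scarce, even a small active fraction of that receptor could engage much of the donor before dosing.

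Would the controls rescue this? Subtracting vehicle removes the baseline numerically but can't restore the headroom, and three transfections would just reproduce the problem. Apyrase could clear released nucleotides, but it wouldn't stop intrinsic activity and could degrade 2MeSADP as well.

So I expect high BRET in vehicle wells relative to donor-only, with a shallow or nearly flat dose response. A usable sigmoid is possible, but an EC50 fitted to a tiny rise would be a poor basis for a challenge dose. Lower receptor expression should free more arrestin, at some cost in total signal, so the best amount needs measuring.

I'd start with one small titration, keeping arrestin at 100 ng and using 30, 100, 300 and 1,000 ng of P2Y1-Venus, balanced with empty vector. Each would get vehicle or 10 µM 2MeSADP. I'd then run the three full curves at the amount giving the largest reproducible agonist-induced rise, and keep that condition for the antagonist screen.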